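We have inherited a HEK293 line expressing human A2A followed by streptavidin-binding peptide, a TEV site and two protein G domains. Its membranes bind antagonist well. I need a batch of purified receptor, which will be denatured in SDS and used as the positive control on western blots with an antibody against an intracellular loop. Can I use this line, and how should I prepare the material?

A quick verdict that the construct needs rebuilding would cost you weeks for no benefit. This C-terminal cassette is a problem when modifications or partners are being related to agonist responses, because it markedly lowers potency for cAMP while antagonist binding looks normal. Your receptor will be a denatured blot control. It only has to carry the loop epitope, so use the line you have.

Solubilise the membranes in 0.1–0.5% dodecyl maltoside, using four to eight times as much detergent as protein by mass. Spin out insoluble material and dilute to 0.1–0.2% detergent. Bind to IgG resin, cleave with TEV, bind the released receptor to streptavidin and elute with biotin. Cleavage also removes the protein G domains, which could otherwise bind your blotting antibodies directly.

Prepare untransfected cells the same way for a negative lane. Warm samples gently in SDS, since boiling can aggregate membrane receptors, and freeze them in aliquots. Expect the band to run slightly above native receptor because the streptavidin-binding peptide remains attached.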